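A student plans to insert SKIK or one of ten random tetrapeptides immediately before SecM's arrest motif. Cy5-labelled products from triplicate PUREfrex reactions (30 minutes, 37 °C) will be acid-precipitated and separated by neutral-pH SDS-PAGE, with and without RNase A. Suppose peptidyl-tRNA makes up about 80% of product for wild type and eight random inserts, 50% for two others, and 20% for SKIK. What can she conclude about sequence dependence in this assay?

Let's start with what every insertion shares. Adding four residues moves the upstream SecM sequence along the exit tunnel, which could weaken arrest whatever those residues are. But eight random inserts stay at the wild-type 80%, so spacing alone cannot explain a fall to 20%.

Next we ask whether peptidyl-tRNA could be lost during handling. Acid precipitation and a neutral gel preserve the ester bond, and RNase A identifies the band. To turn 80% into 20%, we would have to lose three quarters of it selectively from SKIK samples, although the arrested constructs should share the same linkage to tRNA. That is unlikely.

We should also ask what the percentage counts. It is the share of labelled chains still attached to tRNA at thirty minutes, so it reflects both entry into arrest and later escape, while released chains accumulate as ribosomes recycle. That prevents us from reading it as the fraction of ribosomes stalled. However, the constructs share their initiation region and reaction conditions, so differences in the timing of synthesis are unlikely to produce a fourfold gap.

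She can conclude that the effect of an insertion here depends on its sequence. Most tested tetrapeptides leave arrest intact, two weaken it moderately, and SKIK weakens it most. SKIK is therefore the strongest of those tested, though relief is not unique to it. Ten random inserts won't tell us which residues matter, and we would need a chase time course to distinguish less frequent arrest from faster release.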